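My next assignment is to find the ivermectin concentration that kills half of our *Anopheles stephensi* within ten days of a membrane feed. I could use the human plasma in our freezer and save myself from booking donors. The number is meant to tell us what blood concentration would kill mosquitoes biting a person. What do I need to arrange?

I need the donors. At equal ivermectin concentrations near the LC50, spiked human plasma kills fewer *An. dirus* than whole blood does, but more *An. minimus*. Whether *An. stephensi* follows either pattern is unsettled, so I can neither borrow a correction nor assume I need none. Good feeding and healthy controls wouldn't reassure me, since both look normal in those two species.

I'll start from their protocol. That means diluting the DMSO stock in human AB-positive plasma in amber glass and mixing one part with 99 parts fresh blood. Freezing a big batch of blood is a poor bet, as both species largely refuse it once thawed. I'll also move adults to plain 10% sucrose by 48 hours, because prolonged multivitamin syrup inflates the LC50 in *An. dirus*.

Before plasma could replace blood here, I'd have to split a cohort between the two at one matched concentration near the LC50, with drug-free controls, and compare ten-day deaths in triplicate. For this estimate, I'm booking a fresh draw for each feeding day.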